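# Empty plasmid from an endotoxin-free kit can slow tumor growth

When injecting plasmid DNA around mouse tumors, it is natural to treat empty vector from an endotoxin-free kit as inert, or to blame any activity on its CpG motifs. Yet naked pcDNA3.1 purified only with the EndoFree anion-exchange kit slows established subcutaneous B16F10 melanoma (at least 4 mm) in C57BL/6 mice given five 50 µg peritumoral doses, one every other day. Such vector is active even when it tests below 0.1 EU/ml in the Limulus endotoxin assay. It does not significantly prolong survival, so survival alone can hide the effect. Empty vector further extracted with Triton X-114 has minimal antitumor activity.

A possible explanation is a co-purified immunostimulant that the assay misses and the detergent removes. That isn't proven, and mild, variable activity of the DNA itself could also explain the pattern. Don't assume that other backbones, kits, routes or tumor models are free of the effect.

The following extraction works for preparing vector with minimal background activity. Use endotoxin-free solutions, and treat control and therapeutic plasmids identically.

1. Equilibrate Triton X-114 with ten volumes of TE, pH 8.0, for six hours at 4°C, then overnight at 37°C. Keep the lower detergent layer. Perform three rounds.
2. Dilute kit-purified DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
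3. Add 0.03 volumes of equilibrated detergent, vortex, and chill on ice for 15 minutes.
4. Warm to 37°C for ten minutes, then spin at 400 × g for two minutes at room temperature.
5. Transfer the upper, DNA-containing phase to a fresh tube. Perform three extractions in total.
6. Precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, redissolve in TE, and dilute in PBS for injection.

Extracted empty vector may still have low-level antitumor activity when complexed with polyethylenimine. Give polymer-complexed empty vector its own control group.

How much activity the extraction itself removes isn't established. To check a batch, compare tumor growth after PBS and after equal doses of kit-only and extracted vector from that batch.

Saline remains a useful baseline, but a construct can significantly outperform PBS without significantly outperforming empty vector. Use identically prepared empty vector as the main comparator. If kit-only vector slows tumors, repurify it with Triton X-114 before blaming CpG motifs, even when the endotoxin assay is negative.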